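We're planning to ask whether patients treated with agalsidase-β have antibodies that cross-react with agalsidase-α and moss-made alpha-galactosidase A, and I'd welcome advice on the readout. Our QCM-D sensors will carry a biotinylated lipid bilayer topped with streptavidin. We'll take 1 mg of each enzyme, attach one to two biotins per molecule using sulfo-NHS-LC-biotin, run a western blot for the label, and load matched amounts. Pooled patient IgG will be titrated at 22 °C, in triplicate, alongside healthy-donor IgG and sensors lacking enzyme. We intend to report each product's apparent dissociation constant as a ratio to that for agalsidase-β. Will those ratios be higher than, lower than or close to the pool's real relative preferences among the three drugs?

Each enzyme molecule first spends a short period in mildly alkaline or neutral buffer, where one or two of its many surface lysines acquire biotin. Could that damage it? The label blot would not tell, but such light modification rarely unfolds a protein, and it falls on different lysines in different molecules, leaving any given epitope mostly intact. To shift the ratios, it would have to damage one product substantially more than another. All three have essentially the same polypeptide and differ mainly in their glycans, so that is unlikely.

The molecule then waits through cleanup, loading and titration. As a lysosomal enzyme, it is less stable at neutral pH, but 22 °C is much gentler than body temperature, and any slow decay should be similar across products. Tethered to streptavidin above a bilayer, it stays hydrated and avoids spreading on a bare surface.

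When IgG arrives, both arms may engage neighbouring enzymes, tightening apparent binding. With matched loading and the same dimeric structure, that advantage should largely cancel in a ratio.

The ratios should therefore be close to the pool's real relative preferences, and probably near one, although the absolute constants remain apparent values for a polyclonal mixture.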